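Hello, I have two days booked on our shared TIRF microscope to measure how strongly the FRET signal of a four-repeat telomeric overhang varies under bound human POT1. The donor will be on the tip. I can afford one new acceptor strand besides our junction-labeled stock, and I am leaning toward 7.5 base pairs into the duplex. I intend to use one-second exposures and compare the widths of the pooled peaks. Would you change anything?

Yes. Buy the strand labeled 4.5 base pairs inside. With POT1 on four repeats, that position roughly doubles the largest upward swings, whereas 7.5 gives no wider range than the junction. Also drop the peak-width comparison, because this complex gives a steady low peak even while most molecules fluctuate.

On day one, load POT1 on your stock DNA, wash out free protein and record at 100 ms. The spikes typically last under a second, so your planned exposure would blur them. Examine a few hundred separate traces for the acceptor brightening as the donor dims. Repeat with the new strand, measuring swings from each construct's own bound baseline, since placement shifts it.

On day two, record bare DNA, titrate 1–50 nM POT1 with free protein present, and challenge the complex for 30 minutes with ten-fold excess competitor DNA. If the fluctuations ignore concentration and the bound signal lasts, the complex is mobile. Otherwise, binding and release may be responsible.

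Dye effects could contribute to the larger swings, so report their size in FRET units and use the inner construct for your main measurement.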